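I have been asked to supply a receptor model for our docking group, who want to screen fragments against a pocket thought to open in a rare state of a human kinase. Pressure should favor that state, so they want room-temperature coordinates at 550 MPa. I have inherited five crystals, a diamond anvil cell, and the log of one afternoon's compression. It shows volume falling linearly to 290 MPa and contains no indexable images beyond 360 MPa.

The docking is only useful if my structure lies beyond the transition. Refining the last good images would probably give them a slightly squeezed closed pocket.

I shouldn't take 360 MPa as the crystal's limit yet. It may be where molecules start switching out of step and destroy long-range order. Cooperative switching is thought to be slow, and I can't count on a ruined lattice healing at 550 MPa. My long wait therefore belongs before the transition.

Two-thirds of 360 is 240 MPa, which is inside the linear range. I'll stabilize a fresh crystal in the pressure medium and leave it at 240 MPa for 12–16 hours, even if its spots fade somewhat. Next morning I'll remeasure the pressure, try 50 MPa steps every 5–10 minutes, and collect when pressure and unit cell settle.

This has little precedent, so I'll reserve crystals for a longer hold or another holding pressure. Before handing over coordinates, I want to see a break in the volume curve and a pocket that differs from an ambient structure in the same medium.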